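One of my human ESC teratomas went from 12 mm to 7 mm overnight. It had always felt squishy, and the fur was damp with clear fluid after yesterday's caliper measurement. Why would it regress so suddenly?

It almost certainly didn't regress. Teratomas often contain fluid-filled cysts, and the calipers probably burst one, which drained through the skin.

Have the vet look today, because leakage means a skin breach in an immunodeficient mouse and may meet your ulceration endpoint. If so, or if harvest is close, collect now. Fix the whole mass, including the collapsed wall, whose lining is often useful for scoring. It should still be scorable.

If the vet is happy to continue, check daily for redness, discharge and weight loss, and don't be surprised if it refills. Record the drop as a suspected cyst rupture, and measure soft masses with the jaws barely touching.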